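In at least one set of post mortem human cortex samples, mild and stringent insolubility preparations give opposite answers for the actin-binding protein TRIOBP-1. In schizophrenia and major depression, its signal in mild pellets is about half that of controls, yet it is detectable in stringent pellets from about half of patients and rarely from controls. Total levels do not track diagnosis. Reading the mild pellet as aggregate would suggest that patients have less aggregation, when they likely have more.

Even a preparation with detergent washes (1% NP-40, 0.2% sarkosyl) and a 1.5 M NaCl wash counts as mild here. In rodent brain, mild pellets retain both actin and known aggregates, whereas stringent pellets lose detectable actin but keep aggregated DISC1. The stringent TRIOBP-1 band is therefore likely aggregate, although another detergent-resistant form is possible. The mild pellet may mainly hold functional, actin-bound protein, but this is unproven, and actin-independent assemblies would look the same. Either way, use the stringent preparation by default.

1. Work at 0–4 °C, with 50 mM HEPES pH 7.5 in all extraction and wash buffers. Homogenise tissue to 10% (w/v) in 250 mM sucrose, 5 mM MgCl2, 100 mM potassium acetate, 2 mM PMSF and protease inhibitors. Add Triton X-100 to 0.5%, spin (20,000 × g, 20 minutes), resuspend in the same Triton buffer and spin again. Run later spins at 130,000 × g for 45 minutes.
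2. Wash the pellet twice in 1.6 M sucrose, 100 mM potassium acetate, 1 mM PMSF and 0.5% Triton. Rotate for 16 hours in 1 M NaCl, 20 mM MgCl2, 30 mM CaCl2, protease inhibitors and 40 units/mL DNase I. Spin, wash once without DNase and twice in 0.5% sarkosyl, then dissolve in 10 mM Tris, 0.5 M triethylammonium bicarbonate, 8 M urea and 1% SDS.
3. Blot the pellet alongside the homogenate. Bands can be too faint to quantify, and scoring them blind as present or absent is workable. Aggregated tau is only partly retained, so a missing band does not exclude aggregation.
4. Check the preparation on pilot tissue containing a known aggregate, blotting input and pellet for that aggregate and your target's cytoskeletal partner. If the partner disappears and the aggregate remains, proceed. Otherwise, first try adjusting the washes, making them harsher if the partner persists or gentler if the aggregate is lost, and use imaging if no setting works.

The mild-pellet fall does not extend to the band assigned to longer TRIOBP isoforms. For other cytoskeleton-binding proteins and tissues the reversal is unproven, but allow for it. Judge aggregation from a pellet that loses the binding partner and keeps a known aggregate.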